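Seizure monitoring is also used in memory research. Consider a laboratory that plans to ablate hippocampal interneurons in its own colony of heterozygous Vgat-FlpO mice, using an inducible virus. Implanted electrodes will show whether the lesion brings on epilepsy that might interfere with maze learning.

Seizures seen after a lesion may predate it. In one C57BL/6N colony of this line, cortical EEG shows seizures in about half of injected, implanted adult carriers without ablation. Other colonies cannot be presumed exempt. A workable precaution, not yet weighed against alternatives, is to record continuously for the third week after surgery, then through ablation and four weeks beyond. Follow identically operated, unablated carrier littermates alongside. Where seizures precede the lesion, compare each group's change from baseline and attribute no more than a worsening to cell loss.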